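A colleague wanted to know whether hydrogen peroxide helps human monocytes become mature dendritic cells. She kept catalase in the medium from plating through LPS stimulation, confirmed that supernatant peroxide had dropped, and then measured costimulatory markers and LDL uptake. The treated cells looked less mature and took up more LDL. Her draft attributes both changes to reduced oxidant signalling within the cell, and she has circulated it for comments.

The catalase was present for days, which is long enough for cells to change their own oxidant production. Her supernatant assay therefore cannot tell her what happened inside. Medium peroxide can fall by about a third while the intracellular signal climbs by half or more, so her explanation could be backwards. I would request five things.

1. Keep the supernatant measurement, using Amplex UltraRed with peroxidase, as the check that scavenging worked.
2. Stain cells from those same wells with CellROX. Subtract each arm's unstained median from its stained median, then divide treated by untreated for each donor. Include an early sample, since LDL uptake can shift within a day.
3. Most importantly, grow cells with and without catalase, each with vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. Titrate from 10 µM DPI and 20 nM MitoQ to doses that lower the signal and preserve viability. If they undo catalase's effect, increased intracellular oxidants are implicated. If they copy or strengthen it, her draft gains support.
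4. Look for feedback by blocking LDL uptake and remeasuring oxidants and CD80/CD86. A dimmer signal would suggest that uptake helps sustain the oxidants. Titrate antibodies against LRP1 or the LDL receptor in both arms, because 10–15 µg/mL can depress these markers in controls.
5. Repeat with glutathione peroxidase, allowing for a weaker effect. Add inactivated catalase and an endotoxin test.

The evidence for this rise is thin, and compensation for escaping peroxide is only a hypothesis, so her own cultures must decide the matter. CellROX is not specific for H₂O₂, and DPI also inhibits mitochondrial flavoproteins. If the cells brighten, she should report an increased intracellular oxidant signal without naming a species or source.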